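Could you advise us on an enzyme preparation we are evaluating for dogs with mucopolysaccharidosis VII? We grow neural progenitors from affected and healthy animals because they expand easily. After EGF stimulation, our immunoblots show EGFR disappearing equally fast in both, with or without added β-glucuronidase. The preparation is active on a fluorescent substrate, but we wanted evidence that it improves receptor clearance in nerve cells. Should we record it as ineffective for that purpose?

Each clearance curve describes one cargo at one stage of cell development. In this disease, progenitors can look normal while neurons degrade EGFR but retain the lipid-raft receptor CAR (coxsackievirus and adenovirus receptor). Your assay gave the enzyme nothing to correct, so postpone the verdict.

1. Differentiate the cells into neurons, and prepare healthy, affected and enzyme-treated affected groups.
2. Give separate wells EGF or the CAR ligand, recombinant canine adenovirus type 2 fiber knob, at 200 ng/mL for 15 minutes at 4°C. Chase without ligand at 37°C.
3. Collect EGFR samples at 0, 0.5, 4 and 24 hours and CAR samples at 0, 0.5 and 2 hours, adjusting until healthy neurons clearly lose both.
4. Divide each receptor band by actin and express that ratio as a percentage of its starting value.

CAR that lingers in affected neurons but clears after treatment would show a benefit that EGFR missed. This expectation rests on limited human cell evidence, so validate your antibodies for dogs and establish the untreated defect first.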